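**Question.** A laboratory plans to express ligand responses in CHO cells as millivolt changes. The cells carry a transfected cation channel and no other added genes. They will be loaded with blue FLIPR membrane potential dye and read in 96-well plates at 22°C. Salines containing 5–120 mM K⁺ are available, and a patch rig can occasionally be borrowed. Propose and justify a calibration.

**Model answer.** Salines provide standards whose values must be inferred from a theory. If that theory is imposed and wrong, the fitted quantity takes up the discrepancy. Some estimators of dengue prevalence, for example, assume that blood counts within cases and non-cases are alike at every hospital, and probably turn other differences between hospitals into false differences in prevalence.

Here the theory links K⁺ to voltage, and the fitted quantity is the dye's apparent charge, z. The Nernst equation requires K⁺ to dominate the potential, which is uncertain in CHO and even HEK cells. If they depolarise less than predicted, the dye seems insensitive and ligand responses are exaggerated. Goldman-Hodgkin-Katz with assumed permeabilities can err the other way.

Record background-subtracted F0 in 5 mM K⁺, then exchange Na⁺ for K⁺, keeping dye and quencher constant. Regress plateau ln(F/F0) on ln(K/5) above 10 mM, with an intercept, to obtain |z|. Then ΔV = (25.4 mV/|z|) × ln(F/F0), which in K⁺-dominated cells can be within about 10% of clamp.

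Compare z with −0.7, remembering that this single-cell figure may shift in plates. A magnitude of 1 or more suggests underestimation. Well below 0.6, changes may be overestimated twofold or more, so borrow the rig and verify the calibration before using it.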